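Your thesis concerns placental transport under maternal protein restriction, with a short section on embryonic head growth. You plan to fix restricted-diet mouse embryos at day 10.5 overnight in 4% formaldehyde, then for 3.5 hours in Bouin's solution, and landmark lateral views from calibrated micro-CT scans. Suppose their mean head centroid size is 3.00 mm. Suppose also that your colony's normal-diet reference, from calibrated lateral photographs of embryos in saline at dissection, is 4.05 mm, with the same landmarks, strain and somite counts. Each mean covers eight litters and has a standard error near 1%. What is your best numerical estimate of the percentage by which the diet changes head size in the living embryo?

Dividing 3.00 by 4.05 gives 0.74, so the restricted heads measure about 26% smaller. Before crediting that to diet, notice that the groups also differ in how they were prepared and imaged. Anything that changes along with diet could produce the same gap.

Chance is easy to dismiss, because standard errors near 1% are tiny beside this difference, and eight litters per group protect against one unusual mother. Developmental delay could make heads smaller, but matching somite counts largely removes it. Photographs and scans might disagree, but both are calibrated and use the same landmarks in lateral view. Differences in orientation or landmark visibility could plausibly contribute only a few percent.

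Fixation is much harder to dismiss. An embryo in saline is close to its living size. At day 10.5 it is mostly water, with no skeleton and with thin brain walls surrounding fluid-filled spaces. Formaldehyde followed by acidic Bouin's solution can shrink such tissue severely, and a linear loss of roughly 20 to 30% is plausible, although that range is a judgement and shrinkage results differ between laboratories. Calibration cannot correct this, since the scanner accurately measures the shrunken head.

Now work backwards. Centroid size scales with length, so 20% shrinkage would mean a living size of 3.75 mm, about 7% below the reference. Shrinkage of 25% gives 4.00 mm, almost identical to it, while 30% gives 4.29 mm, about 6% above. Processing alone could therefore explain the whole gap, and the small standard errors say nothing about this uncertainty.

My best estimate is about 0% change in living head size at matched somite count, uncertain by at least ten percentage points either way. I am fairly confident that shrinkage explains much of the gap, but a modest diet effect remains possible. Before reporting one, put normal-diet embryos through identical fixation and scanning.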